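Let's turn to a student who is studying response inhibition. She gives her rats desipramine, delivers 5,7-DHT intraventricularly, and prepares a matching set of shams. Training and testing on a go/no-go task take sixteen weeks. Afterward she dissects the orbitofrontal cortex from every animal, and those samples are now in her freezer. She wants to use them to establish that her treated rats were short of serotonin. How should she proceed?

How long cortical serotonin stays low depends heavily on whether the raphe cell bodies survive. Put the compound straight into orbitofrontal cortex and most of them do. Serotonin can then climb back to normal within about three months, probably through axonal regrowth, so you would have to verify that lesion in extra rats collected while the key test was under way.

But look at her route. Intraventricular delivery damages the cell bodies too, and she can expect roughly four fifths or more of the serotonin still to be missing when testing ends. Her frozen samples are the right material, and she needs no additional cohort.

So she does the ordinary thing. She runs lesion and sham samples together, measures serotonin per milligram of tissue, and compares those concentrations between groups. She checks noradrenaline and dopamine in the same way to establish selectivity. Then she reports percent depletion as 100 × (1 − lesion mean/sham mean). A large, selective deficit verifies the lesion in the very animals that performed the task.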